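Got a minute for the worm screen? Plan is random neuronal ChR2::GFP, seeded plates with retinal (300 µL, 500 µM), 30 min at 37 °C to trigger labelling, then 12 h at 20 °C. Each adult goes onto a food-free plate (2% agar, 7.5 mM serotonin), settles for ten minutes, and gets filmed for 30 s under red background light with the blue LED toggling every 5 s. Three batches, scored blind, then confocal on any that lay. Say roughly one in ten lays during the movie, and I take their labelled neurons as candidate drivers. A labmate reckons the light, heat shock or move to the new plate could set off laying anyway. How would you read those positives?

Let's follow an egg from the uterus to our score sheet. First comes the heat shock, which may alter egg supply but is unlikely to trigger laying in a particular half-minute twelve hours later. Then come transfer and food removal, which tend to suppress laying. Blue light mainly provokes escape, so we'd expect little from fifteen seconds of it alone.

But our egg also waits ten minutes in a worm sitting on 7.5 mM serotonin. That is a standard stimulus for laying off food, and it acts on the vulval muscles without any need for ChR2. If it produces roughly 5–15 laying events an hour, a 30-second movie catches one in about 4–12% of worms. That is about our whole hit rate.

At scoring, we lose the timing, because an egg laid in darkness counts too, and half of the chance events will fall in blue light anyway. At the confocal, we leave the non-layers behind. Chance positives will have green neurons just as true ones do, so we get a candidate list either way.

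We should read one in ten as compatible with serotonin background, with any real drivers hidden among those animals. We'd drop the serotonin, since activating HSN can drive laying without it, and run identically treated siblings without retinal to measure background. Then we'd retest each positive for repeated light-locked laying against a matched dark period, and image some non-layers too. Neurons enriched in reproducible, retinal-dependent responders would be our candidates.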